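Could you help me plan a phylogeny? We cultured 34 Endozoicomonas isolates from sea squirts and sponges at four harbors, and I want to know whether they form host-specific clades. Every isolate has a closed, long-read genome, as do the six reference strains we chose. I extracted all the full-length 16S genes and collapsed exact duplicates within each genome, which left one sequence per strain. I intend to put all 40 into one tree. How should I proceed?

Go ahead and pool them. Pooling misleads when a genome carries divergent 16S copies, as Endozoicomonas can. Sequences may then group by copy type, making one symbiont look like several lineages, and each type needs its own analysis. However, collapsing exact duplicates left one sequence for each of your closed genomes, references included. The copies within each strain are therefore identical, and there is nothing to filter.

1. Confirm that every sequence has at least 1,400 bases, and label it with its host, individual animal, and site.

2. Add Hahella and Zooshikella as outgroups. Align everything with MAFFT Q-INS-i, which takes RNA structure into account, and inspect the alignment.

3. Infer maximum-likelihood and Bayesian trees under GTR with gamma-distributed rates, and infer a parsimony tree as well. Run 1,000 bootstraps each for likelihood and parsimony, and confirm that independent Bayesian runs converge.

4. Calculate the relative Robinson–Foulds distance for each pair of fully resolved trees. Count the splits present in only one of the two and divide by 2(n − 3), where n is the number of tips. With 40 strains and two outgroup sequences, the divisor is 78. A high value warns that either tree alone overstates the resolution.

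5. Build a strict consensus, which keeps only the clades shared by all three trees. Useful clades may remain even if the deep branches collapse.

6. Map hosts onto that consensus. Give most weight to sponge-only or sea-squirt-only clades drawn from several animals and harbors, especially if they include references from the same host group collected by other laboratories.

Report those clades as evidence of association with broad host groups, bearing in mind that all three methods could share a bias. If you later want to separate the symbionts of closely related sponges, turn to your genomes.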